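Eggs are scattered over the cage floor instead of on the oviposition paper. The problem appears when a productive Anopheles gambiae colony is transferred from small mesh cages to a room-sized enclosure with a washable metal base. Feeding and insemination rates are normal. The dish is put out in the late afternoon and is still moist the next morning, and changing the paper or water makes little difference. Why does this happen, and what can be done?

The females are probably mistaking the metal floor for water. Gravid Anopheles gambiae choose sites partly by sight, and a reflective surface can resemble a large pool, while a small unlit dish is easily missed. They can drop eggs in flight, so a dry floor still receives them. In a small mesh cage the dish is close and has no such competitor.

Place the dish near resting sites before dusk and aim a dim, cool lamp at it all night so it stands out. Keep the normal room cycle, check that the timer does not cut the lamp's power, and limit spill onto the metal. No particular brightness is established, so start with the faintest light that picks out the dish, and compare dish and floor counts with and without it.

If scattering persists, test for reflection by covering half the floor overnight with dry, matt white paper, taped at the edges. Compare egg counts from equal areas, and swap sides with the next batch. If eggs follow the bare metal, fit a pale, matt, washable liner. Eggs concentrated along seams or drains suggest condensation or leftover wash water, which should be dried before dusk. An even scatter suggests that the dish is still too hard to find, so provide three or four dimly lit black dishes, about 20 to 30 cm across, with shallow water and wet paper around the edges.

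Until collection recovers, move gravid females into small cages to lay. Eggs from damp patches are worth rinsing into a tray promptly, but those that have dried out rarely hatch.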